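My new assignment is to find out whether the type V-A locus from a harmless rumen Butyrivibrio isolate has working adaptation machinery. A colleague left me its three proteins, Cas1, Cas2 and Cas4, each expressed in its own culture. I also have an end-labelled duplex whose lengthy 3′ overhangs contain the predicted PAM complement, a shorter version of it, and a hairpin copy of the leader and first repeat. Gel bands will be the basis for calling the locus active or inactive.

A blank lane from a single combined reaction would not justify calling it inactive. In Francisella, separately made Cas1 can stop Cas4 cutting, which leaves long pre-spacers unusable. That knowledge comes from one system, and some other Cas4 proteins need Cas1, so I must try both orders.

For the staged tube, 10 nM duplex meets about 5 µM Cas4 with no other protein, in buffer containing 10 mM MgCl₂ and 1 mM DTT, for 30 minutes at 18 °C. A preliminary titration and time course will tell me where trimmed DNA accumulates without disappearing. Cas1 at 1 µM, Cas2 at 5–10 µM and hairpin at 150 nM follow, for 30 minutes at 30 °C. EDTA and proteinase K end the reaction.

Neighbouring tubes get everything at once, or no Cas4. My shorter duplex can test Cas1 and Cas2 alone, provided it is 27–29 nucleotides with overhangs of 4–6. I will also compare Cas4 digestion with and without Cas1. If cutting vanishes only when Cas1 is present, I have inhibition, and the Cas4 stock is alive.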